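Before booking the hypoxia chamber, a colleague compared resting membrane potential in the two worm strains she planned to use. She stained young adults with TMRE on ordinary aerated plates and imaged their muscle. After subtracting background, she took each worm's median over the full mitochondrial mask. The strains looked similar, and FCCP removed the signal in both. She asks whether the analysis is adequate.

Her analysis is sound. A full mitochondrial mask can mislead after severe hypoxia, because TMRE then stains protein aggregates whose brightness can disguise a loss of potential. Her worms came from aerated plates and had never entered the chamber, so such puncta should be rare and no exclusion is needed. She should keep her masks, normalize to the reference strain imaged that day, and report the difference with its uncertainty. The FCCP response supports reading these baseline values as a relative measure of potential.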